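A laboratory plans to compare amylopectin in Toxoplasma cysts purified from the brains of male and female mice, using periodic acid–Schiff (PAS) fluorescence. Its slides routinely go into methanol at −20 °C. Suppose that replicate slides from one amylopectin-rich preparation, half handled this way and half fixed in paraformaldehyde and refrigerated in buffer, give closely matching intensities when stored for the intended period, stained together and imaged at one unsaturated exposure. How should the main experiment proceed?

Keep the methanol routine, and apply it to every slide from both groups of mice.

The choice deserves a moment's thought because, in purified mouse brain cysts of one type II line, fixation and storage in cold methanol give weaker PAS fluorescence than paraformaldehyde followed by cold buffer. Where that happens, pixels drop into lower intensity bins and cysts appear poorer in amylopectin. A laboratory starting with no evidence of its own should therefore choose paraformaldehyde.

Here, however, the divided preparation answers the question directly. The slides share their source, age, staining session and exposure, and the two treatments agree. When the gap in mean cyst intensity is no greater than the scatter among replicate slides, there is no meaningful loss to avoid under those conditions.

Fix and store the experimental slides in methanol at −20 °C, retaining the parasite line, storage period and staining procedure used for the comparison. Image them at a common unsaturated exposure, leave the paraformaldehyde slides out of the dataset, and compare males with females as planned.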